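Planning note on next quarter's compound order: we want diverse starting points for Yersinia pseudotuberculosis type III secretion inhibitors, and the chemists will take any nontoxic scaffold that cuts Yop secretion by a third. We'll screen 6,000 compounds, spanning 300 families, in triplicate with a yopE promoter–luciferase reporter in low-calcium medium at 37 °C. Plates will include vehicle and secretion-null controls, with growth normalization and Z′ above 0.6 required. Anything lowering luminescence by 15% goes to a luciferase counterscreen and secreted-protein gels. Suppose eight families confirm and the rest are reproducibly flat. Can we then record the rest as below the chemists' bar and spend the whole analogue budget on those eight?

The eight families look secure, since the counterscreen removes luciferase inhibitors and the gels measure secretion directly. Growth normalization deserves a thought because blocking secretion relieves growth restriction in low calcium, but that should tend to lower light per cell and help detection. The harder issue is what a flat well means.

The yopE promoter reports secretion indirectly. The apparatus exports negative regulators such as LcrQ along with the Yops, so blocking it retains those regulators and represses transcription. That works well for a complete block. A machine running at two thirds of its normal rate, however, might still clear enough regulator to leave the promoter almost fully active. A compound that impairs effector export while sparing regulator export could also be invisible. Your 15% cutoff sounds generous, but it assumes that a one-third loss of secretion produces at least that much loss of light.

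Do the controls establish this? A good Z′ shows that vehicle and a secretion-null strain are well separated, but says nothing about the curve between them. Triplicates reduce noise, yet an insensitive reporter will be reproducibly flat. And because only reporter hits reach the gels, nothing in the workflow could expose the misses. Those would probably be the modest inhibitors your chemists are willing to develop.

I would therefore record the rest as reporter-negative, with secretion untested, and hold back part of the budget. I am confident that the screen cannot place them below the bar, though I cannot say how many useful families it would miss. Before committing the remainder, run a representative of each of the 292 flat families through a quantitative secreted-Yop assay, with enough replication to resolve a one-third drop. Analogue work on the eight can start meanwhile, and any additional nontoxic family that passes should share the order.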